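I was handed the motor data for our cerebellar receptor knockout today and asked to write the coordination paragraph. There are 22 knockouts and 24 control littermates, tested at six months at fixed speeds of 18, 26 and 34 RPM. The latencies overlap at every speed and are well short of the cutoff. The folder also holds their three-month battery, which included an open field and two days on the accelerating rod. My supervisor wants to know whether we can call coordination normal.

Most people would test genotype across speeds, find nothing and write "normal coordination". But these mice have practised, and impaired animals that still learn may catch up at every speed. Accelerating sessions count, and I cannot assume three months erased them. Equal exposure is no protection, since knockouts may gain more from it. Neither our sample size nor the room below the cutoff settles this.

I will first list each mouse's earlier trials and ages, and plot the results by trial and sex. The main job is then to test naive littermates at six months. If none remain, I will give these mice a rapidly reversing rod and repeat the fixed speeds that week, so that ageing cannot explain a new deficit.

Impairment only in naive mice or on reversals would suggest compensation, although reversals are also harder. Normal performance there would support preserved coordination. Evidence for masking is thin, and testing it directly would mean randomising littermates to training or none.

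For now I will write: "In mice with previous accelerating rotarod experience, fixed-speed latencies were similar between genotypes; compensation through practice cannot be excluded."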